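An addition can seem feeble, my dear student, simply because the system has some already. Biochemists meet this when they identify a binding protein's ligand by the extra heat stability it confers. The right compound may do nothing, probably because the protein kept a supply from its host cells. Thorough dialysis can bring the response back. Any experiment can suffer likewise if its blank isn't blank.

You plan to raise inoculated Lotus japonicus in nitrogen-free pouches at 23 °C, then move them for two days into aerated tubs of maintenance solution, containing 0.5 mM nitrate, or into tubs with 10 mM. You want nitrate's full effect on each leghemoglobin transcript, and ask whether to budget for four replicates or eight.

Before counting replicates, notice that both arms receive the active ingredient. The response they share cancels out, however often you repeat the measurement. Your maintenance tubs are the host cells, and your control nodules the preloaded protein, though yours will be only partly affected and need no cleaning if you keep them unexposed. As things stand, you would understate repression about 1.5- to 2.6-fold, worst for Lb1. Eight replicates would only tighten the error bars around that understatement.

The reason is that 0.5 mM nitrate, though too little to hinder nodulation, represses leghemoglobin within two days. Spend your extra plants first on controls moved into nitrate-free tubs, with and without matching KCl. Keep 0.5 mM as a dose in its own right, and harvest everything at one age. Then choose your replicate number from the variation in a pilot of that design, calculating every change from zero nitrate.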